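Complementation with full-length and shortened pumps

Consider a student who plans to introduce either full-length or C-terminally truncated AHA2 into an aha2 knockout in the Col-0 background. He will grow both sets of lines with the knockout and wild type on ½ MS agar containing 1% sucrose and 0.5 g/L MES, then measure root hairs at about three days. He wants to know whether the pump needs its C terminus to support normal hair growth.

Hair length reflects the acidity of the medium as well as the plant's genotype, and roots can change that acidity. In young Col-0, truncated AHA2 lowers the pH of weakly buffered agar and yields hairs shorter than wild type. On 10 mM MES, it yields longer hairs. The student could thus mistake a highly active pump for one that fails to complement. The knockout background might alter the response, so he must test it directly.

All four genotypes should go on both the planned medium and a 10 mM MES version, each adjusted to pH 5.7 and supplied with equal potassium. He should measure fully extended hairs at a common age, compare each construct with the knockout and wild type within each medium, and test the genotype-by-buffer interaction using seedling averages.

A deficit that persists unchanged calls for a microelectrode check of root-surface pH, followed by a search for other causes, such as poor expression. If the deficit lessens or becomes an advantage, he should report buffer-dependent hair growth and not score the construct as inactive.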